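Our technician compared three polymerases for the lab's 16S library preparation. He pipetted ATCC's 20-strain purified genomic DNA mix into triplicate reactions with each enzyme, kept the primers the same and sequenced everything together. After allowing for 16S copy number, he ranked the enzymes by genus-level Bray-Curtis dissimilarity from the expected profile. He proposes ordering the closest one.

His ranking is appropriate. A mock can mislead a comparison when it is supplied as whole cells, because a particular cell preparation may give a skewed profile with every extraction method. That situation calls for a second supplier's mock. Here the template was purified DNA, so no cells were extracted and that source of distortion is absent. Each enzyme received the same template, and differences between them reflect amplification. He should order the closest enzyme, provided its advantage exceeds the scatter among replicates and its no-template controls are clean.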